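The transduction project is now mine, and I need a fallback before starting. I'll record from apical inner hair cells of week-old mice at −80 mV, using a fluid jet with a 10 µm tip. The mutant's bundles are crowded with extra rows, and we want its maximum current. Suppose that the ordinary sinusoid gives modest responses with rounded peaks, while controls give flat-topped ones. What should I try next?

My instinct would be more pressure, but I'd be applying it to the very structure that has to survive for there to be a signal. When force is poorly shared within something delicate, one part can tear while another is still barely moving. I could simply exchange one underestimate for another.

Rounded peaks would suggest incomplete saturation, probably because some crowded rows get too little stimulus. A bigger sinusoid can split such bundles before recruiting everything. I'd lose cells and might wrongly decide that the mutant transduces weakly.

What can help, on evidence from just one mutant, is an excitatory offset. So I'll leave the amplitude where the bundle stays cohesive and try five cycles at 50 Hz, a 100 ms push toward the tallest row, and the same five cycles again. I'll begin the push at about a quarter of peak drive and increase it gently while the second response keeps growing, resting several seconds between sweeps. Pairs without the push will control for repetition, and a final small stimulus will test for lasting loss.

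The number to watch is the second peak-to-peak current over the first. Above one, it points to current that the plain sinusoid missed. If the peaks remain rounded, I'll report my largest reproducible current as a lower bound and leave the amplitude alone.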